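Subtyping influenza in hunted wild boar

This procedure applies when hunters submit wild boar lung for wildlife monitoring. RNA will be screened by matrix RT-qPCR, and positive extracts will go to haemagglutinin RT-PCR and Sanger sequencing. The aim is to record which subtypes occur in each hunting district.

1. Check the primers first. At least one universal set fails on most positive European pig swabs. The pan-HA-SIV swine-lineage pool recovers about two thirds of failures there, but boar lung may behave differently.
2. Sequence about eight extracts below Cq 28 both ways, with controls, covering local lineages to expose gaps.
3. Give each assay its own conditions, since cycling may matter. The pool takes 5 pmol per primer in 25 µL (one-step SuperScript III/Platinum Taq), with 48°C/30 min, 94°C/2 min, 45 × (94°C/30 s, 55°C/30 s, 68°C/40 s) and 68°C/2 min.
4. Keep the universal set if nearly everything reads, in every lineage. Otherwise, adopt the pool for the lineages it recovers.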